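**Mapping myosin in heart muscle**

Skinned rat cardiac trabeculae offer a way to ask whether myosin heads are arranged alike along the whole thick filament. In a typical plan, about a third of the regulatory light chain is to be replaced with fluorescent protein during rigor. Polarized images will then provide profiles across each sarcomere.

The usual approach reads brightness as structure, but brightness also reflects labeling. In rabbit psoas partly exchanged in rigor, regulatory light chain is brightest near the thick filament's center, and troponin C in the I-band. Findings vary among laboratories, and heart muscle needs its own check.

Compare total intensity with uniformly labeled filaments blurred by your measured optics, fitting zonal densities if they disagree. From the four parallel and perpendicular excitation–emission combinations, obtain P2 = (3⟨cos²θ⟩ − 1)/2, where θ is the probe-to-filament angle. Base structural conclusions on this brightness-independent quantity, fitted with that blur.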